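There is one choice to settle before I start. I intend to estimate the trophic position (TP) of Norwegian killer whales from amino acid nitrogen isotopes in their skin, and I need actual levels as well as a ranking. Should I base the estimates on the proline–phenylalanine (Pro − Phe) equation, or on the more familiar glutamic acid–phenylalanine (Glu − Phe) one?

These data arise because some amino acids become richer in nitrogen-15 with each feeding step, while phenylalanine changes less. An equation counts steps by assuming how fast that gap grows. In these whales' skin, the familiar TP = 1 + (Glu − Phe − 3.4)/7.6 counts about two too few. TP = 1 + (Pro − Phe − 3.1)/4.5 gives believable levels, so it is my first choice.

Experience differs among labs, though, and it can put species, or diet groups sampled from killer whale teeth, in the wrong order. I'll run both equations on two contrasting groups of known diet from my own population and tissue, and keep later comparisons within those bounds. Each group should sit one level above its diet-weighted mean prey TP. I'll also propagate 3.1 ± 1.7‰ and 4.5 ± 2.2‰, expecting a standard deviation around 1.5 levels near TP 4.

TP alone won't pick out occasional mammal-eaters, and neither will threonine. For that I'll first try clustering multi-amino-acid profiles, verified against known diets.

If the proline equation gets the order wrong, I'll abandon it. With only the order right, I'll use it as an index, and with the levels right too, I'll report its TPs.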